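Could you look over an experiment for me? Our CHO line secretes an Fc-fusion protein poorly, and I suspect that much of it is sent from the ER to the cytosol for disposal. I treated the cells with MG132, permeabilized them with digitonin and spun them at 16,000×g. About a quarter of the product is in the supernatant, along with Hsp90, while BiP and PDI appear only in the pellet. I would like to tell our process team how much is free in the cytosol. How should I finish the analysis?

Treat that quarter as an upper bound on the free product extracted. Your protein travels toward the Golgi in vesicles too small to pellet at 16,000×g. BiP and PDI mostly stay in the ER, so they can miss those carriers. Enclosed product could explain little of your band or all of it.

1. Repeat the extraction, saving the pellet and an aliquot of supernatant.
2. Spin the remainder at 100,000×g for 30 minutes at 4°C. This is the essential addition.
3. Blot all fractions. The final supernatant should retain Hsp90 and lack BiP, PDI and the vesicle marker ERGIC-53.
4. Digest both supernatants with 0.3 mg/ml trypsin for one hour at 4°C, with and without Triton X-100. Enclosed product disappears only with detergent. If it survives both treatments, adjust the digestion.
5. Using equal cell equivalents, divide the final supernatant signal by the sum of that signal and both pellets.

Report this as soluble accumulation under MG132. Before calling it retrotranslocation, show prior ER entry, such as signal peptide cleavage.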